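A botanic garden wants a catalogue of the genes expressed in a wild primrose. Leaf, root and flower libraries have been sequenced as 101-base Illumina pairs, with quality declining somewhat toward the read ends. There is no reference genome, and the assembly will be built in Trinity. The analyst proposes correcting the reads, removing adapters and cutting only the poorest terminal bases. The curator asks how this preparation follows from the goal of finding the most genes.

Trim lightly, as proposed, after correcting the reads with Rcorrector. The reasoning starts with how reads sample transcripts.

Rare transcripts contribute few reads. A read of length L supplies L − k + 1 overlapping words of length k, so at k = 25 a 101-base read supplies 77. Cutting it to 60 bases leaves 36, and discarding it leaves none. Hard trimming can therefore remove the only overlaps holding a rare transcript together.

Against that, each retained miscall creates up to k false words. The best trimming thus depends on how well the assembler tolerates them.

With SOAPdenovo-Trans at k = 25, light trimming can roughly halve recovery of conserved BUSCO genes, probably because of such leftovers. That program calls for corrected reads and a Q15 sliding window, even at the price of many reads.

The garden is using Trinity, which is much less sensitive. Here the extra coverage usually wins by a small margin, and strict trimming would buy a cleaner assembly at the cost of a few genes. The analyst should go ahead and assess completeness with BUSCO as usual.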